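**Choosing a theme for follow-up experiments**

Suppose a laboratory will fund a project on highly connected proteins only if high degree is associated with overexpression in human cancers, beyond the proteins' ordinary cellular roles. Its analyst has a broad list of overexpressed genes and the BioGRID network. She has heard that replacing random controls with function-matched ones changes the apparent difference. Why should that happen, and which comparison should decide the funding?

The difference changes because disease lists contain an unusual mixture of functions, and some functions have distinctive network positions. A list inherits those positions whatever its connection to disease. In human interaction networks, giving controls the same mixture narrows most gaps and can reverse one, while many remain.

Why annotation tracks position is unsettled. It could be biology, or heavily studied genes may collect both annotations and recorded interactions. Matching helps under either explanation, although extra study of individual cancer genes could contribute to a remaining gap.

The analyst should build 1,000 random and 1,000 matched non-disease sets, each the size of her list. Each matched set starts as a random draw and takes single-gene swaps that lower the summed squared mismatch in Gene Ontology process counts, until zero or 100,000 steps. She then calculates empirical p-values at each quartile of degree under both controls.

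Degree stays high for overexpressed cancer genes after matching. The laboratory should expect that result, and fund the project once the matched comparison shows it.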